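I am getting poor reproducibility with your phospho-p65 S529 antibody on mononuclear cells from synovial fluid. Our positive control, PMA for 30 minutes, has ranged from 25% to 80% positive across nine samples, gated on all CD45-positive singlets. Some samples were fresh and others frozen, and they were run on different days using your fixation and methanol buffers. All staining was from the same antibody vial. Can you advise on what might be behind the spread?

The likeliest cause is that your CD45 gate contains a different mix of cells in each sample. Synovial fluid varies widely in its proportions of T cells, macrophages and contaminating neutrophils, which differ in both background and PMA response. Among blood mononuclear cells, 30 minutes of 50 nM PMA alone activates NF-κB in essentially all T and B cells but gives little response in monocytes. Your percent positive may therefore largely track the lymphocyte fraction, though synovial cells may behave differently. The antibody is a less likely source, since you used one vial throughout.

The quickest check uses your existing files. Gate lymphocytes and myeloid cells separately by CD45 and side scatter, and compare each population's median fluorescence with its own unstimulated control, if you have one. If the spread narrows, composition explains much of it. In future runs, include CD3, CD14 and CD15 or CD66b, using clones validated for methanol. Judge the PMA control on lymphocytes, and try a separate tube with 100 ng/mL LPS as the control for monocytes and macrophages.

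If variation remains within a population, sort the results by fresh versus frozen and by run date, and consider these causes:

- Freezing and processing delays can reduce responsiveness. Use one handling method, rest cells for one to two hours at 37°C, and add a fixable viability dye before fixation.
- Thirty minutes suits blood lymphocytes but may be past the peak in other cells. Compare 5, 15 and 30 minutes with about 50 nM PMA, freshly diluted from a single-use aliquot. Wash off residual fluid first, using hyaluronidase if it is viscous.
- Processing and acquisition can drift between days. Add warm fixative directly to the cells for 10 minutes, permeabilize in cold methanol for 30 minutes on ice, and wash twice. Keep cell numbers, staining time and bead-checked cytometer settings constant.

We also suggest including an aliquot from one frozen batch of healthy donor PBMCs in every run. If that reference varies, the problem is technical. If it holds steady, the remaining spread reflects sample condition or biology, as T cells from inflamed joints can be hyporesponsive. Report fold change in median fluorescence, because percent positive exaggerates small shifts near the gate.

Should the reference still vary, store the fixed samples in methanol at −80°C, then stain and acquire them together.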